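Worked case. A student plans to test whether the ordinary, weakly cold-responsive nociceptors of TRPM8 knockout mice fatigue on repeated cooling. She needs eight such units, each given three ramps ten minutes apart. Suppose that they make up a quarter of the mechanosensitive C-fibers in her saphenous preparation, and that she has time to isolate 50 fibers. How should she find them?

Whenever a limited number of units is screened, ask whether the class of interest could slip through entirely. For a class that answers the search stimulus, this requires rarity. It is probably why mechanical searches of these knockouts can miss the few strong cold responders and make residual sensitivity seem too low.

Here the wanted class is one fiber in four. Fifty fibers should yield about twelve, and the chance of finding none is negligible.

The standard mechanical search therefore serves. She should locate receptive fields with a glass rod, confirm single C-fibers, and cool each within a ring. Every ordinary responder then receives its remaining two ramps, with spike counts compared within the unit.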